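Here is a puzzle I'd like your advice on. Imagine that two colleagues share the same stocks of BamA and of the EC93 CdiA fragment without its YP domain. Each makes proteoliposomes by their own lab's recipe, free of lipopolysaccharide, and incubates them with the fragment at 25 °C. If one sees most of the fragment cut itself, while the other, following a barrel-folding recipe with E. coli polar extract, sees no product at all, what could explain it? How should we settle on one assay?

Compare their lipids first. The same working proteins can show no detectable cleavage in polar extract and efficient cleavage in DMPC (14:0 phosphatidylcholine). A recipe proven for barrel folding carries no guarantee for this reaction.

The underlying cause has not been established. A thickness close to the outer membrane's is one possibility for DMPC's success. Easier penetration and a better yield of folded, outward-facing BamA are others.

Ask both colleagues to prepare DMPC vesicles with and without BamA. They should dilute the fragment from urea to 1 µM, use about 2.5 µM reconstituted BamA, and immunoblot after four hours at 25 °C. That temperature needs holding steady, as it is only about a degree above the lipid's melting point.

Both should find upwards of 70% cleaved, against about a tenth in empty vesicles. Confirm specificity with W1519A, a receptor-binding mutant that should give only background, and with a cleavage-site mutant that should remain uncut. Adopt DMPC with matched empty liposomes as the shared assay, and do not count the blank in extract against the proteins.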